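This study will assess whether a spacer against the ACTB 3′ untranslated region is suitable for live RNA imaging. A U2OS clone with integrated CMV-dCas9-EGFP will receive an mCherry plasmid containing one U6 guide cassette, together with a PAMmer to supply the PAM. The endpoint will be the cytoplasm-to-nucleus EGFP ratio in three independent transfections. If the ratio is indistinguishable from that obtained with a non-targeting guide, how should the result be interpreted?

A null result with one cassette will be recorded as inconclusive. In this cell system, guide dose can restrict dCas9 relocation enough to hide a usable ACTB spacer. Further replicates would not remove that restriction.

The design will therefore include plasmids with three and six tandem copies of the same cassette, since relocation increases with copy number. Each of the three copy numbers will have its own non-targeting control. All wells of the 24-well plate will receive PAMmer and 500 ng total plasmid, and will be imaged after 24 hours.

Analysis will be restricted to mCherry-positive cells. We will divide mean cytoplasmic EGFP by mean nuclear EGFP and also report absolute cytoplasmic intensity, because nuclear dimming alone can raise the ratio.

An increase matched by the corresponding control will be classed as nonspecific. No increase at any copy number will prompt checks of delivery, PAMmer, spacer and dCas9 level. The spacer will be accepted if both measures exceed the matched control and smFISH confirms targeting. If one cassette already meets these criteria with adequate signal, we will retain it.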